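"These cells lack a Tau receptor" is the hasty verdict when enzyme-labelled Tau protein fails to bind them. Yet moving the enzyme from Tau's N-terminus to its C-terminus allows binding, probably by uncovering a contact region.

Likewise, a bacterial protein may be plentiful but poorly injected into host cells when a reporter occupies one particular end, possibly masking a delivery signal. In each case, the means of detection suppresses the activity being sought.

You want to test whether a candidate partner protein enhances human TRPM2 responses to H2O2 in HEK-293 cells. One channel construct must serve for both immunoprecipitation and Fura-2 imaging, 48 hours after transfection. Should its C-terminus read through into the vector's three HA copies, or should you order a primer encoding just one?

Both designs add material at a functional end, where it can impede activity without preventing production.

| Case | Addition | False reassurance | Loss |
|---|---|---|---|
| Tau | Enzyme | Known binding sites intact | Binding |
| Bacterial protein | Reporter | Good expression | Delivery |
| TRPM2 | Triple HA | Surface expression | Opening |

Triple HA almost eliminates peroxide responses and greatly weakens ADP-ribose currents, probably by upsetting the NUDT9H gating domain. A real enhancer could therefore be missed.

Unlike the other cases, the known remedy here is shortening the tag at the same end. Order the reverse primer with one HA copy and an immediate stop, which largely restores activity. Check its peroxide response against untagged and mock controls before adding the partner. If bands are faint, load more protein or optimise the blot, and keep the single copy.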